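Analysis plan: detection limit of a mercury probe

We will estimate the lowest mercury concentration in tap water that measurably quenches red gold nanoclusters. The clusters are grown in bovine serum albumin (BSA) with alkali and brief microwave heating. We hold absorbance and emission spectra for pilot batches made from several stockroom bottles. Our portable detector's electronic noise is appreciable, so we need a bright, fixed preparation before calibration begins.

The detection limit depends on probe brightness, so we will settle the template first. Simply taking the most refined bottle could cost signal, because defatting removes bound fatty acids that modestly raise quantum yield.

1. We will record purity and defatting separately for each bottle and accept only ≥98% BSA. This matters most, as a 96% grade can forfeit nearly a third of the yield. Albumin used as supplied will be non-defatted.

2. We will mix 1 mL of 40 mg/mL BSA with 1 mL of 10 mM chloroauric acid for 90 seconds, add 0.2 mL of 1 M NaOH, and stir for another 90 seconds. Heating at 150 W for 10 seconds will be followed by a 20-minute rest.

3. For maximum brightness, batches made from defatted BSA will then receive six molar equivalents of palmitic acid. The mass is 6 × BSA mass × 256/66,400, supplied here by 62 µL of a 15 mg/mL ethanol stock. We expect a gain of about a quarter.

4. Because support for this dose is limited to one supplier and recipe, we will divide a fresh, unsupplemented batch among 0, 1, 2 and 6 equivalents, holding ethanol constant.

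5. We will excite dilute samples at 280 nm and integrate the band near 650 nm, excluding protein fluorescence. Yield will be calculated as QY = QYr × (I/Ir) × (Ar/A) × (n/nr)². Here I is integrated emission, A is absorbance, n is refractive index, and r denotes tryptophan, whose yield is 0.12.

6. All samples will be matched in age. Undialyzed solutions at 4 °C peak around day four and fade by half within roughly a month.

7. We will calibrate the chosen formulation against mercury standards and report three times the blank's standard deviation divided by the magnitude of the slope. We will measure this directly, since extra brightness does not guarantee better sensitivity.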